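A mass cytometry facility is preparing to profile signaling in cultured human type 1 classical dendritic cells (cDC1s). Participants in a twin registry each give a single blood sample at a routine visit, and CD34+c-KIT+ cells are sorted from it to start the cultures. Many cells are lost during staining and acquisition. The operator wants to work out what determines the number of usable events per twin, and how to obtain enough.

Every recorded cDC1-like event descends from a plated progenitor. With P progenitors, E-fold live expansion, a fraction f in the required gate and overall recovery r, the event count is N = P × E × f × r.

The blood sample caps P, at roughly 150 per million mononuclear cells, and handling limits r. Culture must therefore supply the gain through E and f.

Ordinarily one would raise E by cytokine pre-expansion and then use OP9/OP9-hDLL1. But these progenitors are non-mobilized, so the first stage may add nothing and the second little. They need supportive stroma from the outset, together with a Notch signal to raise f.

Accordingly, put 1,000 unexpanded progenitors in each well with 2,250 human marrow mesenchymal stromal cells and 750 OP9-hDLL1 cells, both irradiated. Maintain them for two to three weeks in FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. E should approach 100, about tenfold above OP9/OP9-hDLL1, and f should rise too.

Laboratories' outcomes differ, so measure E, f and r with both feeder mixtures first. Then solve P = N / (E × f × r).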